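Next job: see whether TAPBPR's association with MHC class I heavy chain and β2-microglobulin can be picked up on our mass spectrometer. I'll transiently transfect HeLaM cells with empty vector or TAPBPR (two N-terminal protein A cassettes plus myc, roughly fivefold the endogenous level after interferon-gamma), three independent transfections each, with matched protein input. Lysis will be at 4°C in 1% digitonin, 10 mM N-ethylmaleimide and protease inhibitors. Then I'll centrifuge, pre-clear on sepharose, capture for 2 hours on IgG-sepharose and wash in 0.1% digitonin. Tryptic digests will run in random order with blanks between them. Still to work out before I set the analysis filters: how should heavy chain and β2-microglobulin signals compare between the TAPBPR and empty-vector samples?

Let's follow a tagged TAPBPR molecule from its synthesis. With the tags placed after a signal peptide, it enters the endoplasmic reticulum, folds and meets heavy chain paired with β2-microglobulin. HeLaM cells make both without interferon, so partners are available. Overexpression may leave some bait unoccupied, but it should increase the total amount of complex we can capture.

At lysis, our molecule is diluted and then spends several hours in the spin, pre-clear, capture and washes. Could it let go? We would need nearly all the complex to dissociate to lose detection. Cold digitonin is gentle on membrane protein associations, the washes retain detergent, and the peptides that could release class I are heavily diluted. N-ethylmaleimide caps free thiols while leaving the structural disulfides intact. We may lose some complex, but plenty should reach the digest.

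On the beads, the protein A cassettes bind IgG. Could class I get there without bait? Classical class I has no appreciable affinity for Fc. The Fc receptor FcRn does contain β2-microglobulin, but it binds IgG at acidic pH and should contribute little in an ordinary, near-neutral buffer. After pre-clearing and washing, we expect only modest background in the empty-vector samples, alongside IgG-derived peptides in both groups.

Both heavy chain and β2-microglobulin should therefore be clearly enriched in all three TAPBPR samples, with low or undetectable signals in the controls. We should filter on reproducible enrichment, allowing missing control values without demanding complete absence. Heavy chain will give more peptides, many shared between HLA allotypes, so we should assess it as a protein group. At about 12 kDa, β2-microglobulin may give only one to a few, so a strict peptide minimum could discard it. We should also allow N-ethylmaleimide on cysteine (+125.048 Da) in the search.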